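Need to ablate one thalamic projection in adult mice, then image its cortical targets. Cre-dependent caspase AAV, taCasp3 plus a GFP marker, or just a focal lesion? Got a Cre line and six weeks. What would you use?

I'd use Cre-dependent taCasp3 (AAV-FLEX-taCasp3-TEVp), provided Cre is selective for those neurons within the injected area. It spares neighbouring cells and passing fibres, and fits six weeks.

- Inject about 100 to 200 nl at 2 to 5 × 10^12 vg/ml, at 50 nl/min, and wait ten minutes before withdrawing.
- Mix in a Cre-independent GFP virus to mark the site. Cre-dependent GFP disappears with the killed cells, so it's better for revealing survivors.
- Give Cre-positive controls the marker without caspase, and include a few Cre-negative mice given the full mix to check for nonspecific damage.
- Allow four weeks before imaging. Confirm loss with NeuN and a marker or Cre in situ, and check cortical terminals with VGLUT2. Add Iba1 if you can, since degenerating axons provoke a glial response in the cortex you'll be imaging.

If the Cre population projects to several areas, put a retrograde Cre-dependent Flp virus in your cortical target and Flp-dependent caspase in the thalamus. That is tight in six weeks, and the killed cells still lose all their collaterals.

If Cre coverage is poor or the virus won't arrive in time, use a small ibotenate or NMDA lesion. It works within a week or two and largely spares passing fibres, but kills local neurons indiscriminately.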